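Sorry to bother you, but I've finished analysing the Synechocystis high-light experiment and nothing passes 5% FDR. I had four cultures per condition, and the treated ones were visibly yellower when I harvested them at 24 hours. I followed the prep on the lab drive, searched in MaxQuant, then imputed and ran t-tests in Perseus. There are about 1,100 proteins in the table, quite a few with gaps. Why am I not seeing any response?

My best bet is that imputation is hiding the response, since the yellowing suggests the cells did react. Perseus normally fills gaps with low random values, which can inflate the variance enough to sink a test with four replicates.

Go back to the LFQ intensities, remove contaminants, reverse and site-only hits, log2 transform, and keep proteins with at least three values in each group. Test without imputing, using limma or Perseus's permutation FDR with S0 around 0.1. List proteins found in only one condition separately, and rerun with match between runs if it was off.

The next possibility is an outlier, swapped label or batch effect. Check counts per sample, a PCA and replicate correlations, which should be around 0.95 or better. Correct documented swaps, exclude clear technical failures and include any batch in the model.

Third, extraction may be uneven, as Synechocystis is hard to break and 1,100 proteins is modest. If yields varied or the protocol lacks mechanical lysis, repeat with thorough bead beating in SDS, then S-Trap cleanup and ideally DIA.

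The quickest check is to plot unimputed phycocyanin (CpcA and CpcB) for each sample, as it should fall in high light. A consistent drop points to the statistics, reversed samples to labelling, and wide scatter to the prep.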